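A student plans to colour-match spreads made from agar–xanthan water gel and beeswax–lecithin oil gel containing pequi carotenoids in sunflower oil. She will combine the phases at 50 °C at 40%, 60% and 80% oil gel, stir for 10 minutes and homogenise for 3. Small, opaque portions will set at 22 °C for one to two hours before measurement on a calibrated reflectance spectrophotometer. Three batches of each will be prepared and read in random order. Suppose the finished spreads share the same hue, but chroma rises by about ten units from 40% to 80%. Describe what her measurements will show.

The instrument records light returned after absorption by carotenoids and scattering by droplets, wax crystals and any air. The question is whether preparation or presentation makes the measured portions differ from the finished spreads.

Warm stirring and homogenisation introduce oxygen, which can bleach carotenoids. However, thirteen minutes at 50 °C is mild treatment for pigments dissolved in oil, and erasing ten chroma units would require substantial, unequal losses. Lecithin adds a little yellow colour and alters droplet size, while agar and xanthan contribute little colour. These effects, like any air retained during mixing, are already part of the finished products' stated appearance.

Setting deserves a closer look, because beeswax crystals scatter light and a sample that was still warm could read differently. Agar sets at roughly 35 to 40 °C, and the wax crystallises well above room temperature, so small portions should be substantially set after one to two hours at 22 °C. Later crystal rearrangement is likely to be small beside the stated difference, and random reading order prevents it from consistently favouring one formulation. Since the portions are opaque, the backing will not contribute appreciably either.

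Her measurements should therefore show nearly the same hue angle for all three spreads, with chroma about ten units higher at 80% oil gel than at 40%, and 60% most likely in between. On an a*–b* plot, the points will lie along approximately the same line from the origin, moving outwards as oil gel increases. Lightness may also vary, but the spreads will be visibly different in colour intensity despite matching in hue.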